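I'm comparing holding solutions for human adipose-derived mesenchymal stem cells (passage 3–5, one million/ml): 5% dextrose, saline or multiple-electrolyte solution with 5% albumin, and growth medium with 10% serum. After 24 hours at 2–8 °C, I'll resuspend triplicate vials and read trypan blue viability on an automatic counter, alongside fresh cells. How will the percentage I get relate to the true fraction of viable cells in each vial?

Let's start with what the counter divides: unstained objects by all the objects it recognises as cells. For that to equal true viability, doomed cells must take up dye, and dead cells must remain countable.

First, we have the cells that are dying but still sealed. Cold slows ion pumps and disturbs calcium and mitochondria, but it also slows apoptosis, so much of the damage becomes visible only after rewarming. In fresh cells, this hidden group is probably a few percent. After 24 hours cold, especially in dextrose without salts or protein, it could be roughly tens of percent, enough to change our ranking. The fresh control can't correct for an injury it never received.

Next, we look at the denominator. Cells that disintegrate, or shrink below the size gate, drop out. If we start with 100 cells, lose 20 and stain 10, we read 70 out of 80, or 88%, when at most 70% survived. Clumping and sticking to the vial also remove cells, so we need the concentration as well as the percentage.

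Finally, albumin binds trypan blue. The dye is in molar excess at the usual mixing ratio, so we should still see staining, but 5% albumin could make faintly stained cells pass as live. This is probably the smaller error, and we can check it by counting killed cells in each solution.

So we should expect the percentage to overstate true viability, by an amount that differs between solutions, and treat it as an upper bound. To choose a solution, let's report unstained cells recovered per cell loaded, add annexin V with propidium iodide after a few hours of rewarming, and replate equal volumes to count attached cells the next day against fresh cells.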